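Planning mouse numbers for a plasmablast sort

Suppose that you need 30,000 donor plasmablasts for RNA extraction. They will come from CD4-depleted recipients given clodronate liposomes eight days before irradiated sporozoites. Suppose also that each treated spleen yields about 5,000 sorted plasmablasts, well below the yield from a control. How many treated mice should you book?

1. Identify what the count is for. This treatment can shrink the whole splenic B cell pool, though labs differ, so claims about priming require checking your B cell totals and normalizing if they fall. Here you only need cells in a tube, whatever limits their number.
2. Use the absolute yield, because a percentage can't tell you how much material you'll collect. You need 30,000 ÷ 5,000 = 6 spleens.
3. Allow one spare, since recovery varies between animals, and book seven treated mice.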